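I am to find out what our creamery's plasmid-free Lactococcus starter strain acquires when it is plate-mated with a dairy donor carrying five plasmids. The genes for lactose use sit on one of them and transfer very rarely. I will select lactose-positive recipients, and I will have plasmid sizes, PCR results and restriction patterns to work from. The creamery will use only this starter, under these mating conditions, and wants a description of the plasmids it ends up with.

Do I need any other recipients? When a gene rarely leaves a donor with several plasmids, the main product can change with the strain receiving it. One Salmonella donor with IncA/C and IncX1 plasmids behaves that way, although results differ between labs. If I had to describe the routes out of our donor, I would check for this by dividing independent cultures among several recipients, seeing whether products followed strain or culture, and reporting each strain separately.

But the creamery will use only this starter. Any preference it has is part of what I am being asked to measure, and products recovered in other strains would not change my answer. One recipient is right.

First, I will grow independent donor cultures from separate colonies. Four matings is a workable number, and keeping them independent means that one early rearrangement cannot dominate my whole collection.

Second, I will mate each culture with the starter under the creamery's conditions and select as usual, plating each parent alone as a control.

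Third, I will pick colonies from all the matings and note where each came from, since neighbours on a plate may be siblings. I will confirm that they are the starter strain.

Fourth, I will size their plasmids and run PCR for the lactose genes and each donor replicon, with the donor alongside for comparison.

Fifth, I will compare restriction patterns from representatives of each product with those of the original plasmids. If the lactose replicon turns up alone, I will record that without calling it self-transmissible, because another plasmid could have helped it across.

Finally, I will tabulate the products by mating and state that they describe this starter under these conditions. I am going ahead with the starter as the sole recipient.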